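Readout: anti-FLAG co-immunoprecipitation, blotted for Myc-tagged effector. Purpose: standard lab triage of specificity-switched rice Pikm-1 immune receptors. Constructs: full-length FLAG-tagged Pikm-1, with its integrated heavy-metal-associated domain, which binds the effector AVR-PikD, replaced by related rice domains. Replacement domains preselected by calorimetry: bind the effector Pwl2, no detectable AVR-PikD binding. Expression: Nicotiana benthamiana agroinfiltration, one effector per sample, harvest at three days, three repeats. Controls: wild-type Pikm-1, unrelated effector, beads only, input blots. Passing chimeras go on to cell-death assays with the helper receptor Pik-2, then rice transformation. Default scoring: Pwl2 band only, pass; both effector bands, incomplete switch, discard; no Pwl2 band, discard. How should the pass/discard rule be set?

Your default rule treats each band as a report on the integrated domain. That works for an isolated domain, as in your calorimetry, but you are now pulling down a full-length receptor, with its coiled-coil, nucleotide-binding and leucine-rich repeat regions, from tissue overexpressing both partners.

The Pwl2 side holds up reasonably well. The effectors are in separate samples and cannot compete, the inputs reveal failed expression, and your negative controls expose general stickiness. If both proteins accumulate but repeatedly fail to associate, discarding the chimera is fair triage.

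An AVR-PikD band is harder to interpret. The replacement domains already show no detectable binding to it, so an incomplete switch in the domain is not the obvious explanation. The band could reflect binding too weak for calorimetry, contact elsewhere on Pikm-1, or bridging by a plant protein. Knowing that the native domain binds AVR-PikD does not establish that the rest of the receptor cannot associate with it.

Would your controls catch this? Wild-type Pikm-1 should give a band either way, while beads alone and an unrelated effector would miss an association specific to AVR-PikD. Because every chimera shares the same backbone, such an association could make you discard the whole set, including receptors that respond only to Pwl2.

A domain-deleted receptor could help locate the contact, but it would not tell you whether that contact triggers signalling. Your planned cell-death assay tests this directly, and carrying an extra candidate into it costs only a few infiltrations.

I would therefore pass every chimera with a reproducible Pwl2 band above the negative controls, recording any AVR-PikD band without discarding on it. Then take into rice those that, with Pik-2, cause cell death with Pwl2 but not with AVR-PikD or without an effector.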